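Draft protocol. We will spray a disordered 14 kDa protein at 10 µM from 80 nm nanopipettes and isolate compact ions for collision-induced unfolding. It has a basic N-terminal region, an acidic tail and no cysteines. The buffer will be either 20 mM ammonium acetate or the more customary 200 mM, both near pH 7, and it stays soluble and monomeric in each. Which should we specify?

Comments. Aggregation in the weaker buffer is the obvious objection, but your protein is monomeric in both.

Look instead at the proportions, for the stronger recipe supplies twenty thousand times more buffer than protein. At such an excess, an ingredient's minor effects can change the very thing it was added to support. Yeast growers meet this when citrate-phosphate, meant only to hold the medium neutral, delays growth for unknown reasons.

Here the effect is known to be electrostatic. Buffer ions screen the attraction between the basic region and the tail, so the chain opens before it is sprayed. At 200 mM you would lose much of the population you mean to isolate, and might decide that the protein is seldom compact.

Choose 20 mM. Raising ionic strength moves such a chain towards higher charge and extended conformations, even when the salt is volatile.

1. Exchange the protein thoroughly into 20 mM ammonium acetate.
2. Add no NaCl, since screening in solution outweighs any compaction by sodium adducts.
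3. Hold emitter size and gentle source settings constant, and record mobility for every charge state.
4. Isolate an intense, low-charge precursor whose measured mobility is compact.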